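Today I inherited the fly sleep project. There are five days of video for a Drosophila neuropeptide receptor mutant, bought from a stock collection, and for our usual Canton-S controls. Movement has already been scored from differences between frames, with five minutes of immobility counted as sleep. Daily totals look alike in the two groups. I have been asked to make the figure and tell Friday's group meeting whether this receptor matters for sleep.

Each total comes from a fly's entire genome, and these separately maintained lines differ at many loci. A modifier could cancel the receptor's effect however many flies I score.

I know this problem from worms. Stock-center ceh-17(np1) carries fln-2(ot611), and that allele or another background variant hides a lethargus quiescence deficit until the strain is outcrossed. In either background, the usual lengthening of sleep after longer movement is impaired. That does not establish masking in my flies, but it tells me what to check.

I will verify the mutation, backcross it into our Canton-S for at least five generations while following it by PCR, and record control, original and backcrossed flies together. Any new deficit will need rescue or a second allele.

Meanwhile, I will regress sleep bout length on preceding activity length, including a genotype interaction and a random effect for fly. I must first see whether control flies show that relationship at all.

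On Friday I can say only that this stock has similar total sleep.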